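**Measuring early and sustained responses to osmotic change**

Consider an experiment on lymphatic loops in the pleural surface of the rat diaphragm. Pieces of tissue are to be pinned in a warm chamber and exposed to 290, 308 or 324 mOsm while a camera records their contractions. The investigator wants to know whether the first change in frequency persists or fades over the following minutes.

The choice of solute largely determines whether this time course is interpretable. Sorbitol produces its own dose-dependent decline: substituted for 33 mM glucose, it approximately halves frequency within 10 minutes, although osmolarity is unchanged. Mannitol substituted for half that glucose largely maintains the rhythm for about 20 minutes, and is therefore preferred.

Prepare a common stock of (in mM) NaCl 119, KCl 5, HEPES 25, CaCl2 2, MgCl2 2 and glucose 16.5, at pH 7.4 and 37°C. Mannitol at 1, 16.5 and 33 mM gives the three osmolarities, which are confirmed by osmometry.

Glucose also deserves attention, since 23 mM reduces frequency in mouse popliteal lymphatics. The neutrality of 16.5 mM in diaphragm is not established, so compare it with about 5 mM first. Any suppression requires a lower level and a rebalanced, revalidated stock.

Allow, for example, 3 minutes to settle and 5 minutes of baseline at 308 mOsm, then 12 minutes in a single test solution. Compare peak and final rates with baseline and time-matched controls, ending at minute 20.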